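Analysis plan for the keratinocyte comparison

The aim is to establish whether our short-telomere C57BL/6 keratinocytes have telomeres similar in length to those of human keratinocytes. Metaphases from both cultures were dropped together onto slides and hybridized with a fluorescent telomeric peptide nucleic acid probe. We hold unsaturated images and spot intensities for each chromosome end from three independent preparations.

We will compare the intensities directly. Mouse telomeres look misleadingly long when sized as HinfI fragments, because those include roughly 10 kb of subtelomeric DNA. Our measurement is fluorescence from probe bound to repeats, to which adjoining nontelomeric DNA contributes nothing, so no offset will be subtracted.

We will identify each spread's species by centromere position, subtract local background and average the telomeric intensities per metaphase. We will then calculate the mouse-to-human ratio within each slide and report its mean and confidence interval, treating independent preparations as the replicates.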